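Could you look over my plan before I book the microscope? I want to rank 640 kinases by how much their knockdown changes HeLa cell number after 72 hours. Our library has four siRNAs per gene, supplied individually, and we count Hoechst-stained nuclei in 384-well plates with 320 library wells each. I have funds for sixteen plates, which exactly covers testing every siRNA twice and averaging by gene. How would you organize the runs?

I would do the primary screen on four plates. A pool of four siRNAs can rank genes at least as reproducibly as their separate wells averaged, probably because mixing dilutes each sequence's off-target effects. Your layout could cost four times as much for no gain.

1. Combine each kinase's siRNAs at 5 nM each, giving 20 nM total.
2. Run the two resulting plates in two independent transfections.
3. Calculate y = log2(count + 1), then z = (y − median)/(1.4826 × median absolute deviation), using each plate's library wells. This assumes most kinases have little effect.
4. Rank by the mean of the two z values.
5. Spend the remaining plates on new sequences, one per well, beginning with your strongest candidates. Off-target effects repeat faithfully, so matching duplicates do not validate a kinase.

Some labs have found singles better, so screen a subset both ways with equal replication. Correlate each format with averaged siRNAs from another vendor, bootstrap the difference over genes, and keep the pools unless singles clearly win.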